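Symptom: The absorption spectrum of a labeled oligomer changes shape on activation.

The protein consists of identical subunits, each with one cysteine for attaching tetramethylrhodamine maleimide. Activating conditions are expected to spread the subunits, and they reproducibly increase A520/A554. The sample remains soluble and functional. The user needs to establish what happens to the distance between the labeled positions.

Likely cause: The 520 nm band belongs to dark, face-to-face H-dimers. Forming them takes rotational freedom as well as closeness, so dyes on short linkers can stack more after a tight bundle loosens. The increase alone cannot establish contraction.

Remedy: Measure proximity through homo-FRET, the depolarizing transfer of energy between identical dyes.

1. Label one batch at 0.05–0.1 dye per subunit and another at 0.4–0.6, giving mostly one and mostly several dyes per labeled oligomer.
2. Record polarized intensities throughout activation. Calculate the anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH.
3. Confirm that the sparse batch barely changes, which excludes direct effects on the dye.
4. Confirm that mean lifetimes agree across batches and conditions, because quenching can also raise r.
5. If both checks pass, interpret increasing r in the heavy batch as separation.

Retain A520/A554 as a state marker, calibrated on known conformations. Support for reversed stacking is narrow, and long linkers, flexible sites or movements beyond the dyes' reach may give the usual trend.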